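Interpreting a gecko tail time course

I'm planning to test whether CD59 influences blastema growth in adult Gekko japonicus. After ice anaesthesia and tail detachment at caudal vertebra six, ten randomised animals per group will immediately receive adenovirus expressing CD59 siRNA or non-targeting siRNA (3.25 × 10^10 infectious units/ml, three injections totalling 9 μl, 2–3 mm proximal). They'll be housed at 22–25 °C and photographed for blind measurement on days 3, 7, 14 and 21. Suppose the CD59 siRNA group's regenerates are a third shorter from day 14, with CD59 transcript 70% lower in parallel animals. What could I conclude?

Each stump receives about 3 × 10^8 infectious units. Against a rough estimate of one to ten million nearby cells, that is tens to hundreds per cell, and 9 μl is appreciable in tens of microlitres of tissue. Swelling, antiviral responses or saturation of the silencing machinery could therefore slow regrowth. However, controls receive the same injections, viral dose and type of RNA. These burdens would have to differ substantially between titre-matched preparations to shorten one group by a third, which is unlikely.

Expression may take several days at 22–25 °C, missing the earliest wound response. Blastema growth takes weeks, though, and the 70% transcript reduction shows that silencing occurs. A difference emerging at day 14 fits those rates.

The non-targeting control cannot exclude silencing of an unintended gene by this particular sequence. That would require a substantial effect on a growth-limiting transcript, which is possible but less directly supported than the measured CD59 loss.

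The reasonable conclusion is that CD59-directed knockdown reduces regenerate length by about a third beyond any effect of injection or vector, supporting a role for CD59 in normal outgrowth. A second siRNA or rescue would strengthen the attribution. Length alone does not distinguish effects on proliferation, survival or onset of growth.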